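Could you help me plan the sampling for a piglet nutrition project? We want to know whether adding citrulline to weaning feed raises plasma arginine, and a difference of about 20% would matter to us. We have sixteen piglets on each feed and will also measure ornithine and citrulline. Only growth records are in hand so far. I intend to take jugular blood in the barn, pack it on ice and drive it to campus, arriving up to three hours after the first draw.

A quick comparison of those tubes could mistake changes during transport for an effect of feed, or hide a real benefit. In mice, about two hours on ice can leave plasma arginine below 20 µM and ornithine above 150 µM, even with a clean draw. Arginase acting in the tube is the likely reason. That evidence is preliminary and doesn't establish that pig blood changes as quickly, but your delay needs to be removed or tested.

1. Take a centrifuge to the barn if you possibly can. Have one person collect into EDTA while another spins each tube immediately. This gives you the greatest protection.

2. Pipette off the plasma and quick-freeze it on site. Transport it on dry ice, store it at −80°C, and keep each sample's draw and freezing times.

3. If whole blood must travel, validate the journey beforehand. Divide draws from several piglets on each feed, separating one portion immediately and the other after three hours in the cooler. Calculate 100 × (held − immediate)/immediate for each animal and amino acid. Proceed only if the shifts are small relative to your 20% target in both groups.

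4. Tell the laboratory to remove proteins promptly after thawing, since arginase can remain in plasma.

5. Consider liver health. Injury releases arginase, so identical journeys might affect groups differently. Plasma arginase activity and alanine aminotransferase can flag a risk, but normal readings cannot certify preservation.

6. Review individual piglets before comparing means. Be suspicious of very low arginine with high ornithine when their sum is about normal. Calculate arginine/(ornithine + citrulline) too, using promptly separated plasma from piglets on the same feed as your reference. Mouse benchmarks may not transfer, and your supplement can itself raise the denominator.

If any tubes undergo an unvalidated hold, don't present their results as circulating concentrations or apply a blanket correction, because losses may vary between samples. Bleed those piglets again.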